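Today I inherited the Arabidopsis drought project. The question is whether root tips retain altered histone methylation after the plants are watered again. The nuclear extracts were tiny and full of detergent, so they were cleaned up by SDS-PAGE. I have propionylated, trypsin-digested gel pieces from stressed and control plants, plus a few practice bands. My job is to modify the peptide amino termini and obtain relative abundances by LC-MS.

What I most need to get right is the phenyl isocyanate (PIC) dose. Each 10 µl of buffered peptides gets 3 µl of 5% (v/v) PIC, freshly diluted in acetonitrile in the hood, and then 90 minutes at 37 °C.

I would otherwise have reached for the solution protocol, with its 1% stock and one hour. But these peptides come out of gel, where that treatment leaves some unreacted, and a faint methylated form could vanish once its signal is divided. I have no grounds to trust extra time alone.

If my volumes change, the final concentration in mM is about 92 × stock percentage × added volume ÷ total volume, and I am aiming near 105. I must also keep formic acid out of the extraction and buffer to pH 8.5.

This is one laboratory's starting point, and I don't know the benefit for roots. I'll split a practice digest between the two recipes, search with PIC as a variable modification, and compare the labeled share of peak area for several abundant peptides.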